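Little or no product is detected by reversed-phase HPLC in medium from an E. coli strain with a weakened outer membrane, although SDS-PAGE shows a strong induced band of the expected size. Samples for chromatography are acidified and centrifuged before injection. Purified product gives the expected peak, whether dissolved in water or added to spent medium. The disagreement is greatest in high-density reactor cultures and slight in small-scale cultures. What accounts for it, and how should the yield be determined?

Most likely the product is enclosed in outer membrane vesicles, which these strains can shed heavily. Acid probably fails to release it, so it never reaches the column, whereas heating in SDS dissolves the membranes. Extra magnesium and calcium in reactor medium may stabilize vesicles, which could explain the scale effect. The spike shows that the chromatography works, but free product cannot test extraction from vesicles.

Determine yield by densitometry of unacidified, unfiltered supernatant heated in SDS sample buffer, using several dilutions within the linear range of four or five purified standards on the same gel (Tricine for peptides). Micrograms in the intact band divided by microliters of original supernatant loaded gives g/L. Confirm its identity by Western blot or mass spectrometry, since an induced host protein could comigrate.

Enclosure is not certain, as host protein and DNA can also carry product down in acid. Run equivalent volumes of untreated medium, acid supernatant and neutralized, redissolved acid pellet on one gel, though a pellet band fits either cause. More OmpA in the medium than with the parent strain, with little extracellular DNA, suggests vesicles, which electron microscopy can confirm. If product stays in the supernatant, also look for misfolded or modified forms eluting elsewhere, and reinject after reduction.

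For HPLC, you can try 6 M guanidine hydrochloride instead of acid, with 20 mM DTT if there are disulfides, but chaotropes may not open vesicles. Treat standards identically, use a guard column and check dilution linearity. Trust HPLC only once it matches the gel on early, middle and late reactor samples, and recheck when strain, medium or scale changes.

Gel titer includes enclosed product, so it may exceed what you can purify. Recheck any acid or filtration step in the purification too.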